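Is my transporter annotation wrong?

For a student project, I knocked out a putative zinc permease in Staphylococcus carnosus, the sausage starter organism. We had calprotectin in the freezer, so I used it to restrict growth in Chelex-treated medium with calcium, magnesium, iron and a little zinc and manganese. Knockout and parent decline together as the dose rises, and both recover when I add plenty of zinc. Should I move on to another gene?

Keep the gene for now, and redo the titration with 25 µM MnCl₂ in every main-series well, leaving out zinc.

Your strains may both be running out of manganese, which calprotectin also captures. A zinc permease gives the parent little advantage in that state, so overlapping curves cannot rule out its function. Your rescue doesn't settle things either. Abundant zinc occupies the protein's manganese site and can relieve both shortages at once.

Try 0–400 µg/mL protein with roughly 0.7 mM calcium. The highest dose can hold 400/24, or about 17 µM, manganese, leaving some for the cells. Alongside it, set up no-addition, 25 µM zinc and zinc-plus-manganese series. Look at the full curves before scaling each 10–12 hour reading to its matching protein-free culture.

You are looking for a knockout that trails with manganese alone and catches up with zinc. Back that up with complementation and a zinc-reversible TPEN defect in rich broth.

This hasn't worked uniformly across labs, so check on a small plate that your strains tolerate the manganese and that the doses and timing suit them.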